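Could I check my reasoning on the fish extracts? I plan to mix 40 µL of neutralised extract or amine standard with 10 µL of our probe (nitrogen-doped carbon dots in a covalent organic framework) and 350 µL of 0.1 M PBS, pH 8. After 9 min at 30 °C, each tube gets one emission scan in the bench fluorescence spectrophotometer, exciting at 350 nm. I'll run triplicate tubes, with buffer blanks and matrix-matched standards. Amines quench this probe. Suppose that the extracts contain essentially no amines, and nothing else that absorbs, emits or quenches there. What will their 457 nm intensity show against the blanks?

With no amines, and nothing else absorbing, emitting or quenching, the extract is effectively another 40 µL of buffer as far as the probe is concerned. Each tube has the same amount of probe in the same 400 µL, and the same nine minutes at 30 °C. The extract is neutralised and diluted tenfold into strong phosphate buffer, so the pH should match too.

Could the 350 nm light bleach the probe and mimic quenching? It would have to remove an appreciable share of the signal during one scan, and remove more from the extracts than from the blanks. A scan takes seconds to a minute or so, carbon dots are generally quite photostable, and no tube is read repeatedly. The blanks get the same exposure, so any slight loss would cancel in the comparison.

The extracts should therefore show essentially the same 457 nm intensity as the blanks, with a ratio of about 1, within the scatter of your triplicates.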